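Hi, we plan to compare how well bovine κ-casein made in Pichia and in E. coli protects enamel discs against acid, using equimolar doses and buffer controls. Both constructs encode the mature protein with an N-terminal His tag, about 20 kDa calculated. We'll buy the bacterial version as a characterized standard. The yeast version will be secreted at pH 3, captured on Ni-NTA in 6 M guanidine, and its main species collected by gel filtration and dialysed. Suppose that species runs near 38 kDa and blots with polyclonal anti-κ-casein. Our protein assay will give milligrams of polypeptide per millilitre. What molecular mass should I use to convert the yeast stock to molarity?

Our assay reports polypeptide, so we need the polypeptide mass per chain. Yeast glycans and casein's anomalous migration could both raise the apparent size without changing that number. A dimer of intact chains wouldn't change it either. In all those cases we'd use 20 kDa.

But that assumes the yeast chain is the same length as the bacterial standard, and only the yeast product has sat in culture medium at pH 3, where host aspartic proteases can be active. The Phe105–Met106 region of κ-casein is exceptionally sensitive to this enzyme class, which includes chymosin. Cleavage there would leave us a tagged para-κ-casein of about 13 kDa.

Would our purification reject it? It keeps the N-terminal His tag, so it binds nickel, and a polyclonal antibody should recognize it. It also keeps both cysteines, and guanidine without reductant leaves disulfides intact. Three linked fragments would come to about 39 kDa, almost the same as two intact chains. If our 38 kDa comes from a fully reducing gel, that trimer becomes unlikely, but we haven't specified one. Even then, if we're using the α-factor leader, a retained, glycosylated propeptide could contribute to the size.

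These alternatives matter. Dividing by 20 kDa when the chains are 13 would give about one and a half times the intended molar dose. Worse, we'd be comparing intact protein with a fragment lacking its acidic C-terminal region, and attributing any difference in enamel protection to the host.

The risk of a differently processed chain is too plausible to assign a mass from this band. We should first establish the chain's boundaries by mass spectrometry of reduced, deglycosylated material, allowing for residual O-mannose. If it is full length and correctly processed, we use the sequence mass of about 20 kDa. Otherwise, we need intact material before making this comparison.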